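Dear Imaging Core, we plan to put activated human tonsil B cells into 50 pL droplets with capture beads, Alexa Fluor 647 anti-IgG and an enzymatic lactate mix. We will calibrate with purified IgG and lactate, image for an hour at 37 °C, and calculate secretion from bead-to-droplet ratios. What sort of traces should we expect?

Dear colleague, your standards leave out one ingredient of the real experiment, the living cell. Reagents that coexist peacefully in buffer can behave differently once a cell is active among them, and sealing a droplet doesn't protect its fluorescence.

Here the vulnerable component is the IgG probe. When lactate mix is present, a large and variable share of mouse B cells destroy Alexa Fluor 647 fluorescence throughout their droplets, probably by oxidation. For human cells this is only a suspicion. If it holds, whole-droplet traces will split into flat and falling groups, while your ratios may look respectable and yield unreliable rates.

Run your most activated cells with and without the mix first, imaging every ten minutes and using empty neighbours to gauge photobleaching. For each occupied droplet, express the fall from first to lowest subsequent whole-droplet intensity as a percentage of the first. Flag anything above the median plus three standard deviations of occupied, mix-free droplets. Report flagged cells as unmeasurable for IgG. If they are numerous, the survivors may be unrepresentative, so take population secretion figures from the mix-free run.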